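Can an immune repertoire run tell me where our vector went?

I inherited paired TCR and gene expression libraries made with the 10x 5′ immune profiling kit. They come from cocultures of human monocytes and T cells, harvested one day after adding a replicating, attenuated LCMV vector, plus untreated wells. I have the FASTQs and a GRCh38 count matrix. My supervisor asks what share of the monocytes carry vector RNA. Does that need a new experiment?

Writing these libraries off would probably discard a strong signal, perhaps a third of your monocytes. Although LCMV RNA is not polyadenylated, the ordinary oligo-dT primer in that kit picks it up readily. Your matrix hides it because GRCh38 contains no vector genes.

Rebuild the reference with annotated coding sequences for NP, GP, L, Z and your transgene, then recount the gene expression FASTQs from every well. Divide monocytes with any vector gene detected by all monocytes. Untreated wells should be blank. If exposed T cells or empty droplets show appreciable counts, use a stricter cutoff.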